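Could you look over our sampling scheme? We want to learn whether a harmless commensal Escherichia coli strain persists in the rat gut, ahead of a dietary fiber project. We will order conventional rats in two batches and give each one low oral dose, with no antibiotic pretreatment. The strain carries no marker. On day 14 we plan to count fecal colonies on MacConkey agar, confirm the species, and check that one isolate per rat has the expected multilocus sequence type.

What stands out is that you are putting an unmarked strain into animals that may already carry its species. Their own E. coli would grow on your plates and could share your sequence type, which reflects only a handful of conserved genes.

With low-dose nasal Staphylococcus aureus in purchased mice, a different strain of the same sequence type can be recovered while the inoculum is undetectable. A resident that keeps the dose out is the likely reason. I would take that as grounds for checking identity in your rats, as follows.

1. Sequence the genome of your verified stock, and freeze a portion of each dose as administered. This gives you a reference and a way to check for a contaminated preparation.

2. Plate feces from both batches before dosing, and save several E. coli colonies from each positive rat. If only some cages are positive, try excluding them or housing them apart.

3. Give vehicle alone to separately caged rats from each batch. They can reveal strains that the first cultures missed.

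4. On day 14, count as planned, but pick 14 E. coli colonies at random per rat. The probability of missing a strain at frequency f with n picks is (1 − f)^n. Fourteen will find a 20% minority about 95% of the time, whereas your single pick would usually miss it. Rarer strains can still be overlooked.

5. Compare these colonies with the stock, dose, baseline and control isolates. This is the step that matters most. Use whole genomes, or a marker shown to be unique to your strain, because the spa typing used for S. aureus does not apply to E. coli.

6. Estimate your strain's load as total E. coli colony-forming units multiplied by the matching fraction. Among the rest, a returning baseline strain points to earlier carriage, and a new one may be missed carriage or contamination.

Base the fiber project only on carriage that matches your stock and is absent from baseline and vehicle samples.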